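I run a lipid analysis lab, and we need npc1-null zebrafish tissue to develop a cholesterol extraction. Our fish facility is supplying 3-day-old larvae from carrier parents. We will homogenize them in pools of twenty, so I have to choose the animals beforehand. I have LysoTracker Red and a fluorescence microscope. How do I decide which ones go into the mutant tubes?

A larva's fluorescence reflects how much dye entered and how much has since left. Uptake is similar across genotypes, but mutants lose the dye more slowly. Choosing freshly stained animals would therefore dilute your pools with normal tissue.

Stain for an hour at 1 µM, rinse three times, and **wait two hours with the larvae in dye-free egg water**, dark and at 28.5°C. When stained wild-type controls have faded, collect animals with persistently bright olfactory placodes, in front of the eyes. This sort is not widely validated, so genotype some individuals before making pools.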